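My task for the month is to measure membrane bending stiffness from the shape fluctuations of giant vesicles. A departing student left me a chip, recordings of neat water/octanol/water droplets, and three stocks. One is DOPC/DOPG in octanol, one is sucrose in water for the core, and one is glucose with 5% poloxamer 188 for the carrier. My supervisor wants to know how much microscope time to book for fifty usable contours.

The booking depends on how many droplets survive as oil-free vesicles, and the recordings stop too early to tell me. I see no glycerol in these stocks. That makes 5% poloxamer a possible cause of bursting during oil withdrawal. It could also be fine, since it works routinely for some labs and destroys most vesicles for others, for reasons still untested.

So my first session goes to a pilot with dye in the core and a labeled membrane. Brightfield would show the shed oil and hide much of what I need to count. If the dye stays enclosed, I carry on. If it floods the background and vesicles are rare, I try a carrier with 0.1% w/v poloxamer and a core with 0.02%.

Attached oil would also spoil my contours. As my solutions are salt-free, I can tackle that by running slightly squeezed droplets at around 1 mm/s, enriching the lipid or its DOPG fraction, or finally spinning for a minute at 2,000 × g. Only one setup backs those fixes, so I'll base the booking on my own count of filled, uncapped vesicles.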